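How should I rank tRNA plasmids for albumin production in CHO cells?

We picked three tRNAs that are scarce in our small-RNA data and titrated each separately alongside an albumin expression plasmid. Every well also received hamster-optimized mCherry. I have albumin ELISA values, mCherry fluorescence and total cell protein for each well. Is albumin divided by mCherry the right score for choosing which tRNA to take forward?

Score them by albumin per total cell protein, and analyze mCherry as something that might also respond. For each dose, calculate (albumin/total protein) divided by the same quantity in wells without added tRNA. Then repeat with mCherry in place of albumin.

Boosting a scarce tRNA can increase an optimized reporter that has hardly any of the matching codon. This happens to GFP with tRNA-Thr(UGU) in HEK293 cells. In your screen, such an effect could reverse the ranking. A tRNA that tripled both proteins would score 1 and lose to one that raised only albumin by half.

That behavior is not established for CHO cells or mCherry, and some scarce tRNAs leave reporters alone. To find out, titrate each candidate with mCherry but no albumin plasmid, and include an unrelated tRNA for comparison. You can normalize to mCherry wherever it proves steady across doses, but its sequence alone cannot give you that assurance.

Total protein won't correct uneven transfection, so average independent repeats and measure plasmid uptake if one preparation seems to deliver differently.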